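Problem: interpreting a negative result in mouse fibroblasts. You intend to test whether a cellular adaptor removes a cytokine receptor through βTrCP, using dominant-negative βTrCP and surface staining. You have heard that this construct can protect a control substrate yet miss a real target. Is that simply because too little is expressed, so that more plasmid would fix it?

Base any exclusion of βTrCP on tests that do not use this construct, since a dose series cannot be trusted to resolve the matter. With HIV-1 Vpu, the construct restores surface CD4 while leaving another βTrCP-dependent effect intact. Whether your adaptor behaves similarly remains to be seen.

Incomplete inhibition is a reasonable guess at the reason, but it has competitors. Side effects of the construct could skew the assay, or a target spared from the proteasome might still reach lysosomes. Proceed as follows whichever you favor.

1. Alongside dominant-negative βTrCP, test MLN4924 (1 μM, 24 hours) and, separately, dominant-negative Cullin1 (100 ng per 35 mm dish). Run each with and without adaptor, including vehicle, empty vector and a known dependent target.

2. If both added treatments rescue the known target and neither rescues the receptor, move SCF ligases down your list. Otherwise continue. MLN4924 acts across cullin ligases, and neither treatment names the F-box protein.

3. Knock out βTrCP1 and βTrCP2 together and sequence all alleles. Full βTrCP2 loss can be difficult to achieve, so slight remaining receptor removal could come from leftover protein or from another pathway.

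4. Restore each paralog on its own. They substitute for each other on NF-κB substrates, whereas Vpu mostly uses βTrCP2 against CD4 and tetherin.

5. For support, compare the wild-type adaptor with a ligase-binding mutant in parental, knockout and restored cells. The gap should close in the knockout only if the mutation disturbs nothing else relevant. Vpu's serine mutant, for example, can also lose AP-1/AP-2 binding.

Assign the receptor to βTrCP if its removal largely stops in the knockout and resumes with add-back. For the first fibroblast experiment, spend the spare dishes on MLN4924 and dominant-negative Cullin1.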